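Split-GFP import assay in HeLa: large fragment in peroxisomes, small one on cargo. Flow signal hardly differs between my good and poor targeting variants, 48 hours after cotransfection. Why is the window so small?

Most likely the assay has plateaued. Complementation is essentially irreversible, and 48 hours of overexpression lets even a poor signal deliver enough cargo to fill the available large fragment. I would address that first, then two other likely contributors.

1. Shorten and weaken cargo expression. Use a doxycycline-inducible construct and sample at 2, 4, 8 and 24 hours. For a quick test, use tenfold less cargo plasmid, made up with empty vector, and read at 12 to 16 hours. A wider window points to saturation.

2. Stop the fragments meeting in the cytosol. Peroxisomes import folded complexes, so cargo can bind newly made large fragment and ride in on its signal. Test cargo with no targeting signal, since green puncta would reveal this route. The fix is a stable line with modest large fragment expression, ideally switched off a day before cargo induction.

3. Control for expression. Cotransfection varies enough to bury real differences, so add mCherry on the cargo plasmid and compare variants within the same narrow, low red gate. Avoid leaving a 2A remnant after a PTS1, which must be at the very C terminus.

Look at the cells before the next run, because flow counts cytosolic and peroxisomal green alike. If the window stays small, fuse the variants to an intact fluorescent protein and measure peroxisomal versus cytosolic intensity by microscopy.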